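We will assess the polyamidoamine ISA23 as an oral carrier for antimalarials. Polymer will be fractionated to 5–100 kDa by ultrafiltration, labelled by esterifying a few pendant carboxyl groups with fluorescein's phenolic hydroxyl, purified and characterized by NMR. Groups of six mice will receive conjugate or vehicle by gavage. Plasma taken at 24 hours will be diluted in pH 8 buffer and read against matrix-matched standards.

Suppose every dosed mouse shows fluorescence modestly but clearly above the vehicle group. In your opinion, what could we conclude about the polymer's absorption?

Plasma fluorescence reports fluorescein whether or not it is still attached to polymer. Here the attachment is a phenolic ester, which is readily hydrolysed by intestinal esterases and is also labile at mildly alkaline pH. Released fluorescein is small and well absorbed, whereas a charged 5–100 kDa polymer should cross the gut wall poorly. Free dye is also brighter than its phenol-acylated form, so limited cleavage could dominate the signal. Although much would be cleared by 24 hours, continued release from polymer in the gut could leave a modest excess in every mouse.

NMR establishes attachment only before dosing, and neither the vehicle group nor matrix-matched standards distinguish free from bound dye.

The result would therefore show that label was absorbed, but would not establish absorption of ISA23. Relabel through a stable amide linkage, include a matched free-fluorescein group, and sample earlier as well. Then use size-exclusion chromatography of plasma to check that fluorescence travels with polymer, running plasma spiked with free dye to account for albumin binding.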